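Does a signal found in a structure always come from it? When scans of stained embryos are fitted to a common template, gene activity in a thin outer layer can appear in the tissue below, probably because of blur and poor alignment landmarks. A method that cannot separate neighbours credits one with the other's properties.

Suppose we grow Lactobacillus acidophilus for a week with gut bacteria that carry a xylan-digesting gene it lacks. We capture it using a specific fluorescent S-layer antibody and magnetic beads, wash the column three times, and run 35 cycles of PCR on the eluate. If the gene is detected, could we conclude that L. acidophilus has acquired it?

Ownership is being inferred from joint recovery, which lumps a cell with whatever touches it. The mechanisms differ, but the roles match:

| Embryo map | Bead capture |
|---|---|
| Underlying tissue | Target cell |
| Outer layer | Adhering species |
| False shared expression | False gene transfer |

Transfer would be unproven, since other species can stick to the target and be captured despite a specific antibody.

To release them, wash out any serum after antibody and bead binding, and apply 0.25% trypsin-EDTA for 15 minutes at 37 °C before the column. Fluorescence and capture can survive this, though evidence is limited, so compare recovery with an untreated portion. Then plate the eluate and seek the gene in restreaked colonies identified by sequencing.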